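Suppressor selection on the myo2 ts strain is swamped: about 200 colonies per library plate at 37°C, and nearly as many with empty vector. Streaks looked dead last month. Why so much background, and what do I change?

The empty vector shows that the background comes from the strain or the conditions. My best bet is that revertants or spontaneous suppressors accumulated in your culture. A streak tests relatively few cells, whereas a transformation plate may carry tens of millions, so a strain can look dead and still give hundreds of colonies. The other main possibility is leaky growth, because the allele is marginal at 37°C, the plates warm slowly, or a long permissive recovery lets colonies get established.

To tell these apart, plate a small, equal amount of the vector transformation at 25 and 37°C, then restreak a dozen background colonies at 37°C beside the frozen stock and wild type. A minority of survivors that regrow strongly indicates genetic suppression. Widespread small colonies that fail on restreaking indicate leakiness. If nearly all transformants grow well, the culture has been taken over or is the wrong strain. Use your selection medium, since last month's result may not carry over if it was on YPD.

For revertants, go back to the freezer and grow five or six single colonies separately at 23 to 25°C. Plate about ten million cells from each at 37°C, freeze the cleanest culture, and transform from that with minimal further growth. For leakiness, test 36, 37 and 38°C at your real plating density, and choose the lowest temperature that keeps the vector plates clean. Prewarm the plates, avoid stacks, limit recovery to a few hours, and leave out sorbitol, which rescues many polarity mutants.

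Before scaling up, run a pilot with empty vector and a MYO2 plasmid, aiming for no more than a few background colonies per plate. If background persists, grow about 1,000 transformants per plate at 25°C and replica plate lightly to the restrictive temperature, or backcross the strain and use a tight segregant.

I wouldn't pick through the current plates. In the repeat, count a hit only when its rescued plasmid suppresses in fresh cells.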